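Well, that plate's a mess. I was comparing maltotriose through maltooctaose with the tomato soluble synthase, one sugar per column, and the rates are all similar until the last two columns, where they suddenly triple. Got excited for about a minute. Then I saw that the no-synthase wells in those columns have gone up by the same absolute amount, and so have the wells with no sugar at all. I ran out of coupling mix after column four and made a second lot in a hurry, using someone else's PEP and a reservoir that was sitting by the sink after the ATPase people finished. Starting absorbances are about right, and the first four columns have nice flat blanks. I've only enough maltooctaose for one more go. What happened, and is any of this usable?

Your second mix almost certainly added a background rate. My bet is ATPase from the reservoir: with a little ATP or ADP present, it cycles with pyruvate kinase and steadily consumes NADH. Pyruvate in the borrowed PEP would instead have lowered the starting absorbance.

The first four columns are usable. Subtract matching no-synthase blanks from the last two, provided the traces are linear and NADH remains. Provisionally, all six sugars give similar rates at this concentration.

Before spending the maltooctaose, make fresh mix in clean plastic and run blanks containing ADP-glucose with each available PEP stock. If the borrowed PEP gives a flat trace, blame the reservoir; otherwise, replace it. Then repeat with one tested batch, made with 20% spare, and scatter the sugars across columns.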